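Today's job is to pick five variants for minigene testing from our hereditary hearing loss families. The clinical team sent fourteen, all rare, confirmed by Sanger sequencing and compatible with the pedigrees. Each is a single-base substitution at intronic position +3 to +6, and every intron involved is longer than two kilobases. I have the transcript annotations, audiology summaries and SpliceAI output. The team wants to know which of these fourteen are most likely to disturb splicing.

I should rank these by SpliceAI as usual, weigh the family evidence, and test the best five.

I would distrust that ranking if the list included changes shortly upstream of acceptors, roughly within the last hundred bases of an intron. There, a variant can destroy a branchpoint and still score zero. I would then select separately by overlap with mapped branchpoints and look for new acceptor dinucleotides between branchpoint and acceptor.

But all fourteen sit at +3 to +6, inside the donor site. With introns this long, the downstream acceptor and its usual branchpoint region are around two kilobases away or more, and a single-base substitution cannot reach them. A branchpoint search would add nothing. Donor disruption is something general predictors handle comparatively well.

First, I'll make sure the scores refer to the right genome build and the transcripts relevant to the inner ear.

Second, I'll order the variants by their largest delta score, reading donor loss and donor gain individually. A predicted gain nearby tells me where splicing might move if the natural donor weakens.

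Third, I'll use the strength of segregation and the match between gene and audiology to settle close calls. The nine left over will be recorded as untested, since a lower rank doesn't make them benign.

Fourth, I'll build matched reference and variant constructs containing the affected exon and enough flanking intron to include any predicted alternative donor. The reference must splice properly before I interpret its partner.

Finally, I'll run RT-PCR and sequence the products, looking for exon skipping, cryptic donor use and retained intronic material. I'll report any change together with its effect on the reading frame and the clinical evidence, because abnormal splicing in a reporter does not settle pathogenicity.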